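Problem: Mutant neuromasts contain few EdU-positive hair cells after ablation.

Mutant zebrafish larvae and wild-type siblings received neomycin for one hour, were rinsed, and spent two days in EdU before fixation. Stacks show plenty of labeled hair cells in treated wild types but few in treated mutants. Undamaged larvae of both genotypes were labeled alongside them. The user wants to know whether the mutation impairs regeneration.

Assessment: Low labeling can be a timing artifact when damage is prolonged. During a day of gentamicin, for instance, many precursors probably complete S phase before the rinse, so EdU added later misses them. Here the exposure lasted one hour. The proliferative peak, roughly 12 to 21 hours after injury, fell well inside the labeling period. EdU during recovery is the right design, and the usual analysis can proceed.

Procedure:

1. Score the same named neuromasts in every larva. Work through each stack, using the nuclear stain to confirm that each EdU signal belongs to a cell carrying the hair cell marker.
2. Average the counts per larva, and treat larvae as the replicates.
3. Confirm that damaged wild types have more labeled hair cells than undamaged ones. Normal growth contributes some labeling to both.
4. Compare each genotype with its own undamaged control, then compare those increases between genotypes.
5. Count total hair cells in siblings fixed before treatment and shortly after it, repeating the treatment if none were saved. Estimate regeneration as the final count minus that group's mean just after damage.
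6. Report the starting numbers. Neuromasts tend to regrow to their original size, so a mutant with small neuromasts may make fewer cells while recovering fully.
7. Test survival in a repeat. Supply EdU for the first day of recovery, chase in plain medium for one or two days, and stain for cleaved caspase-3. A deficit that widens with the chase may mean that new cells are dying.

Interpretation: Reduced labeling and poor hair cell return, with similar starting sizes and no sign of extra death, support a defect in proliferative regeneration. There is no need to move EdU into the neomycin treatment.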